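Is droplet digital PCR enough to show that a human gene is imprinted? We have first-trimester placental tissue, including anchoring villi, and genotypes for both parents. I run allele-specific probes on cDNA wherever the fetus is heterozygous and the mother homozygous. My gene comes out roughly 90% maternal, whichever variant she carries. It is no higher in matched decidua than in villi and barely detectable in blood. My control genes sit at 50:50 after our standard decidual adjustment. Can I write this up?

Anchoring villi attach where trophoblast invades the uterus, so they tend to come away with a little of the maternal tissue immediately around them. Your droplets count that RNA just as a sequencer would. Those bordering cells express specialized genes, yet form so little of a decidual specimen that the genes may look ordinary there. Your controls can therefore be corrected perfectly while your candidate is barely corrected at all. If maternal cells provide 80% of its transcripts, biallelic trophoblast gives (1 + 0.8)/2 = 90% maternal, whichever variant the mother has.

Here is what I would do, assuming the gene is autosomal.

1. Subtract one variant's share in pregnancies where it is paternal from its share where it is maternal. These groups serve as your reciprocal crosses.
2. For the candidate and a panel of biallelic controls, measure r, the normalized level in decidua divided by that in villi. Estimate contamination c from control bias ≈ c × r, and take c × r off the candidate's score.
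3. Check for a significant, repeatable bias of at least 0.4, r no greater than 3, and no blood enrichment. For a new maternal gene, also try your worst-case c with a 0.7 cutoff. You may well pass, but that would not exclude the bordering cells.
4. Look for nearby parent-specific methylation, as found at many established imprinted loci. Its absence is a warning, though not decisive.
5. Do RNA in situ hybridization on attachment sites, with a trophoblast marker. If neighboring maternal cells are positive, your tissue ratio cannot answer the question, even with positive trophoblast beside them.
6. Repeat the assay on purified or cultured trophoblast whose DNA you have confirmed is fetal.

Spend your effort on the last two. Without them, you can report a maternal excess in villous tissue that might come from interface cells or imprinting, but you cannot say that trophoblast prefers either allele.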